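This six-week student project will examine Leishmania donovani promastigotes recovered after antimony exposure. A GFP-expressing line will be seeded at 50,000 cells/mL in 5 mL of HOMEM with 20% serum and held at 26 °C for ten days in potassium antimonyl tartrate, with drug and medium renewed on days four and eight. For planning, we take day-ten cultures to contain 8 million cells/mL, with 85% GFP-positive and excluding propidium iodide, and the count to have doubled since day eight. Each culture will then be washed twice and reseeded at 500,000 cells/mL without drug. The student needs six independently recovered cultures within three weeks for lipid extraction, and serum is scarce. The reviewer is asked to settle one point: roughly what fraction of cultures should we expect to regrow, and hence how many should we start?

The tempting move is to assume that many cultures will fail after antimony and to start a dozen, so let me see whether your figures support that. Going from 50,000 to 8 million cells/mL is a 160-fold increase, or at least seven doublings, during exposure. That describes a growing population, well away from the situation where recovery hangs on a few survivors.

Could the cells be growing only because the drug has run out? It was renewed on day eight and the count doubled afterwards. The tartrate is also trivalent antimony, which acts directly on promastigotes. Could the count be mostly dead cells? GFP can linger, and propidium iodide exclusion does not prove that a cell can divide, but 85% passing both tests alongside a recent doubling makes that very unlikely. Delayed killing is also hard to square with net growth after eight days of exposure.

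Next I should consider what changes between the day-ten flask, which we know grows, and the recovery flask. The drug goes, but dependence on antimony after only ten days is implausible. The cells are washed twice, which loses some, but each flask holds 40 million and a 5 mL reseed needs only 2.5 million. The density falls, but to about 425,000 viable cells/mL, which is more than eight times the inoculum that grew with drug present. Assuming the same medium and temperature, none of these changes should prevent growth.

That leaves time. Even at the recent pace of one doubling every two days, the four doublings back to 8 million cells/mL take eight days. Counting the three weeks from first seeding, that reaches day eighteen, and growth without drug will probably be faster. Contamination remains possible, as in any culture, but nothing here makes it likely enough to justify spending scarce serum on extra flasks.

I would expect essentially all the cultures to regrow, and I am highly confident of that provided your day-ten planning figures hold. Start six, and keep them separate from first seeding through to extraction.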